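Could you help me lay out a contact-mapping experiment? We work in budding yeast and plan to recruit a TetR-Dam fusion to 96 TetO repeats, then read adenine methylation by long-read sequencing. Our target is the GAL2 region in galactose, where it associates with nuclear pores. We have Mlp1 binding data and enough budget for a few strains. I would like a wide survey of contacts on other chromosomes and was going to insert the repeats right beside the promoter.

Build two array strains at that anchor and compare them before committing to the survey. Put one array within about 3 kb of the Mlp1 peak and the other about 6–9 kb away, making sure the second has no closer peak on its far side.

With LacI-M.CviPI and 256 LacO repeats, a yeast viewpoint that close to a pore attachment sees several-fold to over tenfold fewer long-distance contacts than the offset one. Its local counts hold up, so a promoter strain alone would give you no warning. The effect isn't established for your enzyme or your shorter array, which is why you need the pair.

Give both strains the same induction and sequencing depth, with matched no-array controls, and run replicates. Score local contacts apart from those beyond 30 kb or on other chromosomes. Consistently more distant contacts from the offset strain, alongside similar local counts, would show that placement matters in your system.

In that event, spend the remaining budget on the offset strain, and publish its list as contacts of that insertion site, without calling them GAL2 partners.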